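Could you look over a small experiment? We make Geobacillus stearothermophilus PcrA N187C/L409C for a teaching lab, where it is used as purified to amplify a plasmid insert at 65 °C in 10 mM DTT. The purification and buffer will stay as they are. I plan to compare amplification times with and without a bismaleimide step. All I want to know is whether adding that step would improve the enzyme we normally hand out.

Your comparison is the right one. This mutant can lock itself in the active conformation through a spontaneous disulfide, and it still drives amplification in 10 mM DTT. That causes trouble when someone uses untreated protein to represent unlocked enzyme. You are asking whether an extra step improves your normal preparation, so that preparation is the proper control, however much of it is already locked.

Split one batch and handle half exactly as you do for class. Reduce the other half, remove the reductant and add bismaleimide straight away. Clear away excess reagent, then measure both protein concentrations so that handling losses don't distort the comparison. Run replicate reactions with equal enzyme and template in your usual buffer, and include no-template controls.

You have no need for a high-DTT baseline, which would describe conditions your students never use. Similar times would mean that the added step offers little, although locking itself could still matter a great deal.

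Go ahead as planned, and adopt crosslinking only if the time saved justifies the extra work.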